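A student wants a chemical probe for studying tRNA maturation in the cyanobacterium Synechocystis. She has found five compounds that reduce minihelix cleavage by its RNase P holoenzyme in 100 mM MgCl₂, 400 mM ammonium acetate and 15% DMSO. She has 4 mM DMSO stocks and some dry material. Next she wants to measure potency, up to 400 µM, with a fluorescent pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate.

Question 1. The customary choice is to reuse the screening solvent because the enzyme is the same, yet this could leave her with hardly any cleavage. Why?

Answer. Tolerance is a property of enzyme, substrate and buffer in combination. A holoenzyme can accept 30% DMSO with a minihelix in high Mg²⁺ and salt, and only about 2% with a pre-tRNA mimic when both are lowered. She should expect her screening level to inhibit. DMSO might weaken RNA folding or substrate binding when ions are scarce, but that explanation is untested.

Question 2. How should she choose a solvent?

Answer. She should first add 0, 0.5, 1, 2, 5 and 10% DMSO to the actual mimic reaction and calculate each initial rate as a fraction of the solvent-free rate. Fractions near one are acceptable. This matters because the known limits cover few bacterial enzymes, and hers may differ.

Her required percentage is 100 × highest dose / stock concentration, or 100 × 0.4 / 4 = 10%. If activity survives that intact, DMSO is fine. If her limit is 2%, the present stocks reach just 80 µM. She then needs either 20 mM stocks or fresh solutions of the dry material in PEG 200. A final 10% PEG 200 is a sensible starting point, subject to a solubility check and its own titration.

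Question 3. What would make the resulting potencies believable?

Answer. She should sample while product still accumulates linearly in the chosen solvent. She also needs a reaction without solvent, since comparison with vehicle alone cannot reveal inhibition by the vehicle. A denaturing gel should confirm that fluorescence reflects cleavage and its inhibition. Her IC₅₀ values may rise or fall considerably from those in the screen, so agreement is a poor test. Better support comes from direct binding, dose-dependent displacement of substrate, and evidence that the compounds do not merely bind the substrate RNA.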